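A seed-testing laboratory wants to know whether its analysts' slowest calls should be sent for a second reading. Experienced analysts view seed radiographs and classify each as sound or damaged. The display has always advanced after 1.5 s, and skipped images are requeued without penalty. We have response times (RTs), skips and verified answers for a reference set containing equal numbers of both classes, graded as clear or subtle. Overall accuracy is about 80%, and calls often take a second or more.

Our working prediction is that calls made as the display advances will be about as good as coin tosses, even for clear images. People who know a time limit appear to demand steadily less evidence as it nears, although skipping is free. Treating the limit as a simple cutoff on an unchanged decision process would predict a plateau, and could overrate the last calls by something like 20 percentage points.

1. We will count skips for every analyst and image grade, expecting very few. If skips are frequent, we will not assume a chance endpoint.

2. For each analyst and grade, we will model the probability of a correct call as logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). The restriction b1 ≥ 0 accommodates hasty guesses. We will try a grid of breakpoints a and retain the one with the smallest squared error.

3. We will calculate p at 1.5 s and give the confidence interval across analysts. Averaging the slowest calls would blend in earlier ones and flatter the result.

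4. We will attribute the pattern to urgency only when accuracy drops steeply, finishes near 50% and comes with rare skips. Variation in evidence quality between seeds also causes a drop, but enough to approach chance would cause too many skips.

5. We will fit two accumulator models with drift variability. One will have fixed bounds alone, and the other will add an identical growing signal to both accumulators. Its offset and shape will be estimated without assuming optimal timing.

6. We will assess predicted skips and late accuracy as well as BIC, which is dominated by the plentiful earlier calls.

Support for this prediction comes from motion judgments and is inconsistent between laboratories, so it needs checking for radiographs. We will look for a last-moment spike in RTs, which would undermine the extrapolation, and repeat the regression on simulated fixed-bound calls to see whether it wrongly reaches 50%. If both checks pass, late calls will be reread from the point where fitted accuracy falls below the laboratory's standard.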